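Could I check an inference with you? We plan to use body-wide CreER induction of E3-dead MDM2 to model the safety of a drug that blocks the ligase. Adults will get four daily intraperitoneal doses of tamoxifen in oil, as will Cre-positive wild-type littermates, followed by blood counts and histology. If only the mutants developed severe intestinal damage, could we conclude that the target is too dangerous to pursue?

Most reviewers would ask about Cre toxicity, but your Cre-positive littermates cover that. What concerns me is that the model needs a stressful procedure to create an animal that overreacts to stress. Harm that requires both the procedure and the susceptibility appears in just one group, exactly as a pure genetic effect would.

Your mutants will accumulate p53 while an oily bolus sits against the bowel, probably provoking it. A patient would receive no such injection, so you might abandon a usable target.

Although the evidence comes from few animals, intraperitoneal induction can cause severe gut injury in these mutants, while equal subcutaneous doses can leave the gut essentially normal with similar recombination. With protocol approval, give mice over 20 g 3 mg subcutaneously, then 2 mg daily for three days. Confirm switching and examine the gut on days 5 and 10. Judge the target from those animals, including plasma lipase, ALT and AST, since steady weight can hide pancreatic or liver injury.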